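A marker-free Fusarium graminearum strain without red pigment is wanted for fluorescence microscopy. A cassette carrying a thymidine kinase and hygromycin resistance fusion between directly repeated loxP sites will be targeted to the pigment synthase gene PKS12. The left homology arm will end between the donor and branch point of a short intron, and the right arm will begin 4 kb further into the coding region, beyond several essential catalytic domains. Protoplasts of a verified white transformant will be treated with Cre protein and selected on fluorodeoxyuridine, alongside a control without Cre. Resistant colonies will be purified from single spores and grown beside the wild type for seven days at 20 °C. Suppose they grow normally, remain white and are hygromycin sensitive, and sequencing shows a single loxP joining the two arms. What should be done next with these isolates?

The loxP site sits in what used to be an intron, so my main question is whether removing the cassette could let the gene work again. If this were a simple intronic insertion, splicing could discard the remaining site and restore the normal message. Here, however, the two arms flank a 4 kb deletion that removes the branch point, the acceptor and several essential catalytic domains. The surviving donor might find a downstream acceptor, but no splice can supply coding sequence that is gone. The sequenced junction confirms that structure.

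Could the colonies have survived fluorodeoxyuridine without excision? A mutation in thymidine kinase would allow that, and the control without Cre indicates how often it happens. For these particular isolates, though, a single loxP joining the arms is direct evidence of excision. Hygromycin sensitivity and fluorodeoxyuridine resistance together also argue against a working cassette remaining elsewhere. A mixture of excised and unexcised nuclei is unlikely after single-spore purification, and any retained marker should have shown itself on hygromycin.

Pigmentation does vary with culture conditions, so whiteness alone would be weak evidence. But I have the wild type beside them for comparison, seven days at 20 °C is ordinarily ample for color to develop, and the deletion explains the phenotype. PKS12 makes the first polyketide in the aurofusarin pathway, so losing it should not cause colored intermediates to accumulate as a later block might. Normal growth gives me no reason to suspect meaningful damage from protoplasting or selection. It cannot exclude every unrelated mutation, but that is true of any transformed strain and does not warrant rebuilding one intended for imaging.

The sequence, drug responses and appearance all agree, and I am confident that these are the stable, marker-free, unpigmented isolates that were wanted. Further rounds of selection or transcript analysis would take time without a plausible chance of changing that conclusion. I will freeze spore stocks and take one isolate forward for fluorescence microscopy, with hygromycin resistance available again for introducing a reporter.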